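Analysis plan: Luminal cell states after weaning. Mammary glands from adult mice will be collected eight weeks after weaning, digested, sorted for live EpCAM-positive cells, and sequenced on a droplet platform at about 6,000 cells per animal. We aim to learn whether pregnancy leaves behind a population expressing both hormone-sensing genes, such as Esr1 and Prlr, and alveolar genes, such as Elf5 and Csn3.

Any such cluster will be treated as suspected doublets. Junction-bound neighbors can survive digestion and sorting, raising estimated rates to around 30% despite modest loading. Before integrating animals, we will build a synthetic doublet by averaging the two luminal types' mean normalized profiles. We will remove the cluster only if it correlates with this at 0.99 or above and better than with either parent, exceeds both in UMIs and genes, lacks distinctive markers (including proliferation genes), and concentrates DoubletFinder calls at a 20% expected rate. Surviving candidates will require in situ confirmation.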